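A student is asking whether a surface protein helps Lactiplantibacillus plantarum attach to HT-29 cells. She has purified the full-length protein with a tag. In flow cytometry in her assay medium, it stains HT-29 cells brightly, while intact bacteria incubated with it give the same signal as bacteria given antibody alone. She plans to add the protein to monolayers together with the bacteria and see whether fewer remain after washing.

**Question 1. Is her protein a suitable competitor as it stands?**

Yes. A full-length protein misleads when it binds the bacterial surface as well as the host cell, because it then fastens extra bacteria to the monolayer and can turn an expected fall into a large rise. That situation calls for a shortened version without the bacteria-binding region. Her protein leaves the bacteria at the antibody-only level, so it has no hold on them with which to form a bridge. She should proceed with the protein she has.

**Question 2. How should she carry out the experiment and express the result?**

She should prepare matched monolayers and give each the same number of bacteria, together with either her protein or an irrelevant protein at the same concentration. A sensible starting range is 0.1–10 µg/ml, extended upward if binding to the HT-29 cells has not levelled off. After an hour, she should wash all wells alike and count bound bacteria per host cell.

Dividing the test value by the irrelevant-protein value gives R, and percent inhibition equals 100 × (1 − R). For instance, an R of one half would mean 50% inhibition.

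**Question 3. What could she conclude from a decrease, or from no change?**

A decrease that deepens with dose can be read in the ordinary way: the protein occupies sites that the bacteria use. This supports a role in attachment. Related bacterial proteins might use those same sites, so she should confirm the assignment by deleting and restoring the gene if the strain allows it.

If nothing changes, she should first ask whether the dose saturated the cells. If it did, other adhesins probably suffice on HT-29, and a second cell line is the useful next experiment. Shortening the protein would address neither of those explanations.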